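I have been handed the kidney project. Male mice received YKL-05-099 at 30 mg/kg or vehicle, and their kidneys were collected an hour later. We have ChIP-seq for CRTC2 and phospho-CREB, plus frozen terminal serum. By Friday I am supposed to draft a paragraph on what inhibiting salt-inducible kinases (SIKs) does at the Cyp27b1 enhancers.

These reads come from a kidney exposed to both the drug and whatever hormones the drug stirred up. SIK inhibition alone should recruit CRTC2 and barely change phospho-CREB. But YKL-05-099 can raise parathyroid hormone (PTH) and lift enhancer phospho-CREB severalfold, about as much as injecting PTH. A vehicle comparison cannot separate those routes.

First I will assay that serum. Reports of an acute PTH rise are mixed, so I also need our own time course of PTH and the suppressor FGF23, from 30 minutes to 24 hours, including one and three hours.

My other priority is an unrelated inhibitor. SK-124 can recruit CRTC2 without raising PTH or phospho-CREB, which I must verify here. I will include matched vehicles and a PTH group harvested at 30 minutes.

At each enhancer, I will divide treated by vehicle normalized read density and check raw counts for tiny denominators. Changes common to both drugs are probably on-target. Those confined to PTH and a PTH-raising drug are probably indirect, and PTH receptor blockade should remove them. Friday's paragraph will leave the mechanism open.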